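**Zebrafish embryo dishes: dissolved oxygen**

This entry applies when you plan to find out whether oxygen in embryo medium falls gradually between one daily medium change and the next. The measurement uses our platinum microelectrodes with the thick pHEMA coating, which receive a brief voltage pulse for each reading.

1. Plan for long rests between pulses. In air-saturated buffer, reading these sensors every 2 minutes inflates their signal by about two thirds in a day, enough to hide a real decline. Hourly reading cuts that drift about twentyfold.
2. Presoak in phosphate-buffered saline (PBS) for at least a day to hydrate the coating.
3. Schedule air-saturated PBS readings before and after to measure net drift, which in embryo medium could go either way.
4. Read the dish hourly, applying −0.5 V against Ag/AgCl for 20 seconds and averaging the last 5.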